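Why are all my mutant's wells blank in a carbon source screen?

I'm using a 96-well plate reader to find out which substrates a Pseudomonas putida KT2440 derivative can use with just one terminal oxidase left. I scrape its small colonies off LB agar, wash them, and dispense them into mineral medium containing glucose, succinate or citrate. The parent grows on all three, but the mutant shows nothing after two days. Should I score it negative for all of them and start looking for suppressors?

Grow the mutant on a solid version of your mineral medium before scoring anything. Every well received cells that went from rich agar to defined liquid in one move, so all those negatives could reflect a single failed transition.

Make plates with about 1.5% agar and exactly the salts, supplements and carbon sources used in the wells. Restreak once from LB and check daily for pickable colonies. Then load the reader with washed cells from mineral agar and from LB at the same starting density, using at least three independent inocula each. Put the parent through both routes too.

If only the cells from mineral agar grow, the blanks point to culture history, and you should run the screen that way for both strains. If neither inoculum grows, a real defect in that medium is more likely. Sequence a recovered culture against the original mutant stock to check for suppressors.

The precedent is narrow. It is an unexplained, qualitative behavior of Bordetella bronchiseptica retaining only Cta1, so let the paired wells tell you whether it applies to your organism.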